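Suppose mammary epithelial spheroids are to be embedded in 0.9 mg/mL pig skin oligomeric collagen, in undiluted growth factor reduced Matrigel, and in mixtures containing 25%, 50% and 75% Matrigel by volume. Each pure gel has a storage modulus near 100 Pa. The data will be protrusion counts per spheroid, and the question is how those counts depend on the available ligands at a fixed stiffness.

The procedure follows from what mixing does to the gels.

1. Start with the volumes. If f is the Matrigel fraction, final collagen is 0.9 × (1 − f) mg/mL, or about 0.68, 0.45 and 0.23 mg/mL in the three mixtures. Matrigel falls to f times its stock concentration.

2. The 100 Pa readings describe networks formed at full concentration. No mixture contains either component at that concentration, so averaging the readings cannot establish its stiffness. In fact, the 50% and 75% blends are softer than pure collagen, and their fibrils look fewer and shorter. At 25% there is no clear softening, though the evidence is too thin to rule out a modest drop.

3. Protrusion counts can respond to both ligands and stiffness. Isolating composition therefore requires the storage modulus, G′, of all five gels. This is the essential step. Begin the blends with 50:50 and keep to one Matrigel lot, since lots vary. Polymerise triplicate samples on the rheometer for 30 minutes at the culture gelling temperature, normally 37 °C, and read at 1 Hz and 1% strain.

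4. Noisy readings can make a real gap non-significant. Agreement must therefore be judged against a tolerable difference chosen before measuring.

5. Equal moduli can conceal different structures, so examine fibril length and branching by confocal reflection microscopy. Whether softening comes from dilution alone or from Matrigel disturbing fibril connections is unsettled. If that matters to you, compare each blend with collagen diluted equally in buffer.

6. Rearranging the first step shows that a stock of 0.9/(1 − f) mg/mL holds final collagen constant, giving 1.8 mg/mL for 50:50. Try this first for a soft blend. The Matrigel remains diluted and a match is not assured, so remeasure.

Compare counts as stiffness-matched only among gels within the chosen tolerance. For the others, reformulate and measure again, or report stiffness as a confound.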